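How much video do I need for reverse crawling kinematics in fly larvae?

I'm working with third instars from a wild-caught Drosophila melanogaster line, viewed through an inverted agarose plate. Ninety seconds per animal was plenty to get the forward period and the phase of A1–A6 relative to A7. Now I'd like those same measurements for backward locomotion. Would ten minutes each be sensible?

Extra footage won't help much, because spontaneous reversals usually end within two waves. Poking wears off quickly too. Instead, fasten a single strand teased from dental floss around the thorax, making a shallow waist without breaking the cuticle, and let the larva wear it while you record. You should see 3–10 consecutive backward waves at a time, so film for just 1–2 minutes. Abdominal phase lags appear to match the isolated nervous system's, although evidence is sparse. Check that your delays change linearly across segments, and don't assume this induced crawling has the natural speed.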